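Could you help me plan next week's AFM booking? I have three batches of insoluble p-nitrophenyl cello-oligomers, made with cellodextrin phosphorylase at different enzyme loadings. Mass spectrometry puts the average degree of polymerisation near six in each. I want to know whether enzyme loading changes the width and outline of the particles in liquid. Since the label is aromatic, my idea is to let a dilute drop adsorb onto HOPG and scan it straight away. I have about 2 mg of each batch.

Put all three batches on mica. The aromatic label makes HOPG sound sensible, but on graphite this material tends to appear as soft, rounded features that the tip follows badly. On mica it appears as rigid sheets. The heights are nearly the same, so you could obtain a convincing thickness on HOPG while comparing widths that are unreliable.

I would also start with dried deposition, which is known to work. Dilute adsorption without drying is untested for these sheets.

1. The day before your booking, disperse each batch in water at about 4 mg/mL.
2. Spread 60 µL over about 1 cm² of freshly cleaved, untreated mica, and leave it in air at room temperature for 16 hours.
3. Rinse with deionised water, then clear the droplets with a gentle stream of carbon dioxide.
4. Paint a nail polish border around the mica to hold the liquid, and let it harden.
5. Mount the sample and cover it with about 220 µL of 50 mM sodium acetate, pH 5.0.
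6. Use tapping mode with a probe of about 0.25 N/m and 5 nm radius. Keep the force low so that you do not push sheets around.
7. Take several height profiles across each isolated sheet, ignoring overlapping piles. If you need a sparser field, reduce the loading equally for all three batches.
8. Accept an outline only when trace and retrace agree and a second scan reproduces it. Save the phase channel as supporting evidence of rigidity, remembering that it also responds to adhesion.

Expect about 0.5 nm per glucose unit plus a little for the label, or roughly 4 nm. Heights of 8–10 nm suggest double sheets or longer chains.

The evidence on supports is mostly qualitative, and you can check it by putting spare material on HOPG. Either surface may rearrange or select particles, so describe your results as dimensions of mica-bound, dried and rehydrated sheets.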